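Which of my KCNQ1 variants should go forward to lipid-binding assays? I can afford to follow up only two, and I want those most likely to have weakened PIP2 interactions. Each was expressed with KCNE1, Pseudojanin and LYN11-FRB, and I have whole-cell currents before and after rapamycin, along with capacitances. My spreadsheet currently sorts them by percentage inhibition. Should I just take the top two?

Ranking by percentage inhibition could put your best candidates last. Pseudojanin plus anchor is active before rapamycin and can leave sensitive channels with almost nothing more to lose. This varies between labs, so measure it.

For each variant, record uninduced cells with active or dead enzyme, both with anchor, including fluorescent cells with tiny currents. Calculate basal loss as 1 − (mean active density / mean dead density), using pA/pF. Trust your ranking only where baselines match. Large basal losses also identify candidates, although they only suggest low apparent affinity.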